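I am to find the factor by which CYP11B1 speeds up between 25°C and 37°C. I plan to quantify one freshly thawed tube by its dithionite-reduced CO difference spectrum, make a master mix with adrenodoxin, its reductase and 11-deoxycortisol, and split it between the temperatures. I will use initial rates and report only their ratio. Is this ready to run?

Unequal freeze-thaw damage would be the usual worry, but everything comes from a single thaw.

What gives me pause is counting enzyme only after converting it into something else. Whatever fails to convert goes uncounted. Dithionite only partly reduces CYP11B1, even with saturating substrate, so my concentration may well be low. For absolute turnover numbers I would use 5 mM Cymal-5 in the CO assay, or read the substrate-saturated ferric enzyme at 393 nm.

To distort a ratio, though, the error must differ between numerator and denominator. Mine share one master mix. If I detect half the enzyme, both apparent turnover numbers double, and their ratio stays put. I'll run the plan as written.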